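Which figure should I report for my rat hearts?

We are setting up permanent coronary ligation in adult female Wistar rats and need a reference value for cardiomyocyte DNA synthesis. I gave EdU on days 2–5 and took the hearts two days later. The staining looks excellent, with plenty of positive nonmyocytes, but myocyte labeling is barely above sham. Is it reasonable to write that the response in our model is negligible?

**Best answer:** You can say that only about days 2–5. Injected EdU clears quickly, so anything that starts later goes unrecorded. In adult male FVB/NJ mice with permanent ligation, myocyte labeling crests near days 12–15, and the first week gives about a tenth of that at best. That timing is only loosely established and may differ in female rats, so find your own peak.

Assign separate groups to days 2–5, 5–8, 8–11, 12–15, 16–19 and 19–22. Use one rat-appropriate daily dose throughout, always harvest two days after the last injection, and include shams. Use a cardiomyocyte nuclear marker, such as an intronic Tnnt2 probe validated for rat, because cytoplasmic stains let neighboring nuclei pass as myocytes.

Calculate the percentage of cardiomyocyte nuclei labeled in each rat, keeping the border apart from surviving muscle inside the infarct. Plan to count thousands, since even the mouse peak is only around 0.5% and 2% in those zones, respectively. Then report your reference value together with its window and zone.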